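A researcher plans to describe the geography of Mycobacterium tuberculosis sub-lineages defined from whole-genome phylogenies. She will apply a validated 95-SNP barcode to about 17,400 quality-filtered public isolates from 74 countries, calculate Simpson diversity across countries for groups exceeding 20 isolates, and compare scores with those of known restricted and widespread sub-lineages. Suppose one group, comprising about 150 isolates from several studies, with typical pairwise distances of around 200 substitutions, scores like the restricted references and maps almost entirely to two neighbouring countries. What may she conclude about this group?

Let's put two explanations on the board. Either this is an established sub-lineage concentrated in one region, or the way isolates were collected makes it look like one.

The obvious artefact is an outbreak, where someone sequences one transmission chain heavily and we count it as 150 independent observations. For that to drive the score, most isolates would have to be near-identical, typically within about 5 to 12 substitutions. Ours are typically about 200 apart. At roughly 0.3 to 0.5 substitutions per genome per year, accumulating along both branches, we get common ancestors roughly two to three centuries back. The isolates also come from several studies. There may be small clusters among them, but a recent outbreak cannot account for the group.

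Next we ask about uneven coverage, since public genomes are not a random sample and Simpson diversity responds to how many each country contributes. For the group to be truly widespread, though, we would have to have missed it almost everywhere else among some 17,400 isolates from 74 countries. The same collection and barcode detect the widespread references, giving us a comparison under similar biases. Gaps could hide its presence in a poorly sampled neighbour, which would enlarge its range somewhat, but they are unlikely to hide a global distribution. With 150 isolates, we are also well clear of the small numbers that make the score unstable.

So she may conclude that this is a genetically diverse, long-established sub-lineage that is geographically restricted, within the available sampling, to mainly those two countries. She should report the country counts alongside the score. The pattern does not tell us why it stayed there, so host adaptation, migration history and founder effects remain separate questions.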